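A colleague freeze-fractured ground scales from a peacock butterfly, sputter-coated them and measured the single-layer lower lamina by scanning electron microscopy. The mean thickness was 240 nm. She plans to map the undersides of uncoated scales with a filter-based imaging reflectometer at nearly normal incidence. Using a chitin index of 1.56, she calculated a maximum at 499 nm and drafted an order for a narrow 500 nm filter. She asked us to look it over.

Choosing a filter straight from λ = 2nd·cosθ/(m + ½) is the usual route, but for scale laminae it is likely to land too far toward the blue. Real peaks and troughs tend to appear 40–80 nm redward of the calculation, equivalent to another 20–25 nm of chitin. She should provisionally expect her maximum at about 540–580 nm.

Refining the micrograph measurements is unlikely to close that gap. Five degrees of tilt costs only about 1 nm, and deducting the sputtered metal pushes the prediction further blueward.

Before ordering, she should borrow a spectrometer with similar illumination and pair underside spectra with sections of several thicknesses. Each sample needs at least twelve edge-on readings over three ground scales. She can then average the measured-minus-calculated wavelengths, test that offset on separate specimens, and center her filter on the corrected peak.

The suggested range rests largely on one setup, and support elsewhere is uneven, so her own calibration should decide the purchase.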